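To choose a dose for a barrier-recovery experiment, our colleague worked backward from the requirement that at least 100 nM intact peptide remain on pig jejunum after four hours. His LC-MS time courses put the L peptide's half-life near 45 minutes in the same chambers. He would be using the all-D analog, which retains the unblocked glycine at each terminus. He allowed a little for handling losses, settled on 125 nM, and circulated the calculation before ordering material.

Recalculate the dose using a half-life only twice that of the L peptide, or about 90 minutes. His calculation treats the analog as essentially permanent, but its terminal glycines have no D form. Mucosal peptidases can still cut them off, and nearby D-residues are unreliable protection. A 125 nM dose could end near 20 nM, making an underdosed peptide look ineffective.

The revision should go as follows.

1. Verify on the order that the glycines really are free. Capping, cyclization or D-residues at both ends would make this estimate inappropriate.

2. Work out survival from the moment of dosing with 2^(−t/half-life). Here, 2^(−240/90) is about 0.16. Dividing the 100 nM target by that fraction gives a provisional dose of roughly 630 nM.

3. Repeat with half-lives of 45 and 180 minutes. These call for about 4 µM and 250 nM, respectively, so order enough for the higher figure.

4. Extend the standards from about 1% of the chosen dose to above it, making sure that quenching does not dilute the bottom standard out of reach.

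5. Add the masses for trimming at each terminus and at both. The product that dominated his L runs may be a minor one for the analog.

6. Before fixing the dose, collect pilot samples at 0, 30, 60, 120, 180 and 240 minutes, using the intended tissue condition, area and bath volume. Fit ln(concentration) against time, look for bending, and take −0.693/slope as the half-life. Check that products accumulate, since adsorption and uptake also remove parent. This pilot matters because support for the doubling is slender and other groups' findings are inconsistent.

7. Test the main products alongside the parent in the recovery assay. Fragments in large excess can oppose a parent's effect, though whether the amounts formed in a chamber do so is unsettled.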